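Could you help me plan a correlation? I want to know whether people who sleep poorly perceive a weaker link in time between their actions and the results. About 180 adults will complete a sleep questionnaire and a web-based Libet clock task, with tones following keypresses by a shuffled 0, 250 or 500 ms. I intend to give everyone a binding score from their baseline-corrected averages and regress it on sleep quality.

Establish what the score measures before running the regression. Someone who reports the wrong event on 4% of 500 ms trials gains about 20 ms of apparent binding per event. If such slips vary with sleep, they could create or conceal your correlation.

Start with each person's untrimmed histograms. A small cluster that follows the other event across delays suggests slips, whereas strays on both sides need a lapse term. A displaced main peak is more than rare slips can explain.

Next, build normal densities fA and fO from that person's action and tone baselines, adding the delay to the latter. Fit (1 − p)fA + p·fO to action reports and the reverse to tone reports, with p the slip rate. Compare AIC against baseline-only and causal-inference binding models. Do this individually, since the slip model can win overall while describing only a minority. Expect it to be best for around a fifth.

Those people may have real binding too, so preregister the sleep regression both with and without them, and base your claim on the two slopes together.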